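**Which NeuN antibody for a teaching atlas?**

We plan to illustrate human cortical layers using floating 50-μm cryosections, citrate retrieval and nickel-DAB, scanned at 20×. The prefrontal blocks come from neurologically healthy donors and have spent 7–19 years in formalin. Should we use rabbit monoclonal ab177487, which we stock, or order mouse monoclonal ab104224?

**Best answer**

Either choice relies on one small site staying recognisable after prolonged chemical modification. When such a site is screened off, plentiful protein looks rare. The protein ApoE, for example, blots faintly with one antibody until certain sugars are removed, possibly because they obstruct binding.

Formalin crosslinks may be your obstruction, leaving an atlas with falsely empty layers. The mechanism is unproven, and only performance in old tissue can decide between antibodies.

Order Abcam ab104224, which can stain after twenty years, whereas ab177487 can fail from five. Because labs report mixed results, first check your oldest and newest blocks at 1:5,000 for 18 hours at room temperature. For side-by-side plates, choose similarly fixed blocks, as NeuN, Iba1 and Nissl can pale over time while GFAP can deepen.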